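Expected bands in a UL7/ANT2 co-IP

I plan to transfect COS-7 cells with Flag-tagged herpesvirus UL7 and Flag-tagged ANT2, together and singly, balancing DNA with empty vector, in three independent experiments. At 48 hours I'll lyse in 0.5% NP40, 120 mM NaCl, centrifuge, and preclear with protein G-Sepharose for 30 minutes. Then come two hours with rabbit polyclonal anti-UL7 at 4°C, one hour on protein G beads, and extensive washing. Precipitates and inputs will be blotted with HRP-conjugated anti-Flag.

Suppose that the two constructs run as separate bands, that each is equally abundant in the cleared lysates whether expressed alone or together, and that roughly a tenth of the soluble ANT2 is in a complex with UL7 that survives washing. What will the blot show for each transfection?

Let's separate capture from detection: anti-UL7 decides what comes down, and anti-Flag reveals either protein. Could ANT2 mislead us by arriving on its own? It is a hydrophobic membrane protein and might stick to beads, but the ANT2-only sample tests that at matched abundance. After preclearing and extensive washing, background is unlikely to rival a complex containing a tenth of it. Antibody chains should also be negligible, because we use no secondary antibody.

What would those controls miss? The proteins could associate after lysis, or through a bridging partner. Neither is excluded, but both affect what we claim about binding in cells, without changing the bands from the complex we have assumed.

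So the inputs will show UL7 alone, ANT2 alone, and both bands in the cotransfection, each matching its single-transfection intensity. In the precipitates, UL7 alone gives a strong UL7 band, ANT2 alone gives essentially nothing, and the cotransfection gives a similar UL7 band plus an ANT2 band, probably weaker. That ANT2 band represents up to roughly 10% of the soluble ANT2, depending on capture efficiency. If we load 5% input beside the whole precipitate, it could be up to about twice as strong as its input band.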